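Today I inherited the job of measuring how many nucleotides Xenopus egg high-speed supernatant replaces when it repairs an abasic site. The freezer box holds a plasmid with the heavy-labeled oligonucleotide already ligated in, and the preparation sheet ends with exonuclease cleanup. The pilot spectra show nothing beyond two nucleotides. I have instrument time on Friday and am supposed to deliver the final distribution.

Nothing on that sheet introduces supercoils, so I have relaxed circles. Those could hide most of the longer patches this extract can make, and I cannot count on its topoisomerases to erase the difference. The evidence is slim enough that I want my own comparison.

I will treat half with gyrase and ATP, allowing three hours at 37°C, and mock-treat half. After phenol extraction and precipitation, I will verify supercoiling on a chloroquine gel and assay them together. Friday's report will give two distributions, each identified by its starting topology.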